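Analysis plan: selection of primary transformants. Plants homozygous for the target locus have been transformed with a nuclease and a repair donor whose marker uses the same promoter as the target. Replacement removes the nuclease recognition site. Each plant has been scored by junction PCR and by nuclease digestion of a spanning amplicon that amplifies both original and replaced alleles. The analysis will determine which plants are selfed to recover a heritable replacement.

The natural first choice is a half-cut amplicon with a correct junction. However, this donor can recombine and carry that junction elsewhere, and chimeric changes may miss the germline. We will therefore first advance fully resistant plants with any junction, including oversized ones, which can reflect replacement with end joining on one side. Losing both sites probably marks the strong, early cutting that favors heritable replacement. Half-cut plants will fill spare places. Because evidence for this ranking is limited, and end joining alone can cause resistance, progeny testing will decide each case.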